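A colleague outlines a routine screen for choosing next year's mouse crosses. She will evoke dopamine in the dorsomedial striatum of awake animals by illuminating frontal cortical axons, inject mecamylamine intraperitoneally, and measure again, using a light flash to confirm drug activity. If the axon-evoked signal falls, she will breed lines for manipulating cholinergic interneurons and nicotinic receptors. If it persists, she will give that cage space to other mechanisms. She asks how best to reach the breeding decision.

A transient recorded after a blocker contains whatever release does not need the receptor, plus whatever still passes through unblocked receptors. Its survival therefore reflects the dosing protocol as well as the circuit.

That matters for this screen. Systemic mecamylamine at 10 mg/kg leaves frontally evoked dopamine in this region almost untouched, while more than halving the flash response. Infusion at the recording site removes roughly three fifths of the frontal response. As written, the plan would pass its control and cancel the cholinergic crosses, probably in error.

I recommend resting the decision on the following procedure.

1. Fit the screening mice with optofluid cannulas, so that the drug enters where stimulation and recording take place.
2. Acquire a baseline for 7.5 minutes, stimulating at 30-second intervals. With ChrimsonR, deliver 625 nm light at 5.5 mW as one, three or ten pulses of 10 ms, using 20 Hz trains.
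3. Begin mecamylamine at 2 µg/µL and 0.06 µL/min. Let it run for about 10 minutes, then record again.
4. Repeat with saline in the same animals, and compare the proportions of baseline retained. About two fifths should remain under drug at each pulse number.
5. Since a year of breeding is at stake, try infusing DHβE, a chemically unrelated antagonist, to check specificity.

Adopt these settings together. Dose, delay and handling differ between the protocols along with route, and the source of their disagreement is unresolved.

Keep the flash as a delivery check. If infusion reduces that response alone, the drug reached the tissue, but a partial block is still possible. If only mecamylamine lowers the axon-evoked signal, resolve possible off-target action before committing cages. If both antagonists lower it more than saline does, go ahead with the cholinergic crosses.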